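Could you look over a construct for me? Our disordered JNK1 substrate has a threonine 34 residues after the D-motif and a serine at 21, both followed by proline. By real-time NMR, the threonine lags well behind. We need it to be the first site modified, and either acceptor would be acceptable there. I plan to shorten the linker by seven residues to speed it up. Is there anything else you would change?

Skip the deletion, because distance barely affects JNK1 rates about 13 to 43 residues downstream. Order mainly follows the acceptor and its flanks. Put serine, which reacts faster, at 34 and threonine at 21. Match their flanks, which can otherwise override that preference. If the order persists, exchange the acceptors along with their original flanks. Keep both sites after the D-motif, since upstream sites react very slowly. Results from other labs are mixed, so verify the reversal by fitting each site to p(t) = 1 − exp(−kt) and comparing rates in both constructs.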